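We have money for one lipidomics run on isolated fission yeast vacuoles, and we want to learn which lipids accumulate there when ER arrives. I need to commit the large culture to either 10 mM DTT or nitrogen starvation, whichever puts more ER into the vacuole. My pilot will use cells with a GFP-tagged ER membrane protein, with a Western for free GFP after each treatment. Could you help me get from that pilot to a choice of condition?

The usual approach is to scale up whichever condition releases more GFP, but that band requires digestion as well as arrival, and you care about arrival. In fission yeast, 10 mM DTT can yield less cleavage than starvation while producing more autophagosomes with membrane cargo. The evidence is a single comparison in which strains and timing differed, but you should not stake the run on a blot.

Try ranking by vacuolar delivery first:

1. Mark vacuoles with Cpy1-mCherry in your wild-type reporter cells.
2. Split the culture between the treatments, and sample at 12 and 24 hours.
3. Image part of every sample, measuring the share of GFP inside vacuoles, and blot the remainder.

Less cleavage under DTT with equal or greater vacuolar signal points to impaired proteolysis, so DTT remains a candidate. A fall in both means lower delivery and favors starvation. Autophagosome counts would not decide this, since captured ER has yet to reach the organelle you are purifying.

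Grow the lipidomics culture under the treatment, and for the duration, that gives the highest vacuolar share.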